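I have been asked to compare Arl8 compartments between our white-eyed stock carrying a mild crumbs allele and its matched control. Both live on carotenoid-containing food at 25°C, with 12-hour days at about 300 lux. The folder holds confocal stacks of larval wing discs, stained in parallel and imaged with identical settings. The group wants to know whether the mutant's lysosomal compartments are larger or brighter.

Does the incubator lighting matter here? It would in adult retinas, where this allele's early Arl8 change needs light and vitamin A, probably because rhodopsin turnover loads the lysosomes. There, 300 lux could hide a difference, and I would use 12-hour days at 2,100–2,500 lux with dark nights.

These are wing discs, though, which have no photoreceptors to load, so ordinary rearing is fine. I will apply one detection rule to both genotypes, average spot size and intensity for each larva, and compare the groups using the existing stacks.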